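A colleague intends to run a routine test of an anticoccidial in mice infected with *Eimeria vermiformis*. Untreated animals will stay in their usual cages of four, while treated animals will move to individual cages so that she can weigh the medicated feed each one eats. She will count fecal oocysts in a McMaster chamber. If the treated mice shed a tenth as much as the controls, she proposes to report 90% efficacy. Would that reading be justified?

It would not, because the drug and the housing change together. In dexamethasone-immunosuppressed mice carrying *Cryptosporidium parvum*, living alone lowers oocyst counts several-fold to tens of times without any antiparasitic treatment. The cause is unsettled, and the same need not hold for *Eimeria*. It is still a risk large enough to account for her entire difference.

She should keep both arms in fours and weigh feed by cage. Individual counts can come from pellets collected from each mouse on repeated days and then averaged. Several whole cages should be randomized to each arm, with cage means used in the analysis. To allow for resemblance among cagemates, she should multiply the independent-animal sample size by 1 + 3ρ, taking the within-cage correlation ρ from grouped controls.

If individual intake is essential, she can first compare six to eight untreated singles with at least three untreated cages, randomized from one shipment, infected from one batch and counted blind through the peak. Reliable, sufficient shedding would justify single cages for both arms. Until then, she should run both in groups.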